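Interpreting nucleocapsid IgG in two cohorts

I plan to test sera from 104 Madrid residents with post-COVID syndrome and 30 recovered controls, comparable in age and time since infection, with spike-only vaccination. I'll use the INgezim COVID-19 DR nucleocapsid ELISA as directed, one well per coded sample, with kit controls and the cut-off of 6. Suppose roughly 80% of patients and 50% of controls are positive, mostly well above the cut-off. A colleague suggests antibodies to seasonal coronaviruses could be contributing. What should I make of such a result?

You should read this as a real difference in detectable SARS-CoV-2 nucleocapsid antibody, with patients more often positive than recovered controls. Seasonal coronaviruses are very unlikely to explain it. About 83 of 104 against 15 of 30 is a gap of 30 percentage points, with a rough 95% interval of 10 to 50, so the direction is clearer than the size.

Your colleague's idea has a basis, since coronavirus nucleocapsids share some conserved stretches. However, overall similarity to the seasonal viruses is low, and although nearly all adults have antibodies to them, diagnostic SARS-CoV-2 nucleocapsid assays rarely score uninfected people as positive. Cross-reactivity would be expected to add a few results, mainly near the cut-off, whereas most of yours are well above it. To produce this gap, it would have to generate strong signals in nearly a third of patients while largely sparing controls of similar age, who should have much the same history of colds.

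Spike-only vaccines do not induce nucleocapsid antibodies, and comparable time since infection means both groups have had a similar opportunity for them to wane. That waning also makes 50% positivity among recovered people plausible.

Report that post-COVID syndrome is associated with more frequent nucleocapsid seropositivity in your cohort. This is consistent with a stronger or longer-lasting antibody response, though it does not identify the cause of that response or of the symptoms.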